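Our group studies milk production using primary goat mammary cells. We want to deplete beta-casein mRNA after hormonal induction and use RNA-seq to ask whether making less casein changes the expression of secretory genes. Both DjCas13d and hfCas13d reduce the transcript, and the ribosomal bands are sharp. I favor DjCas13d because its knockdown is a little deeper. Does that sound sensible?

Best answer: Beta-casein can be among the most plentiful messages in induced mammary cells. A target like that activates a lot of Cas13d, which then cleaves unrelated RNAs. DjCas13d can thereby change hundreds of genes without blurring your ribosomal bands.

Check casein's rank after induction. If it falls within the top 5%, choose hfCas13d, which generally offers comparable depletion with much less disturbance. Evidence comes from human and mouse lines and varies among labs, so compare an untargeted fluorescent reporter under targeting and non-targeting guides for both enzymes. Consistent dimming is a warning.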